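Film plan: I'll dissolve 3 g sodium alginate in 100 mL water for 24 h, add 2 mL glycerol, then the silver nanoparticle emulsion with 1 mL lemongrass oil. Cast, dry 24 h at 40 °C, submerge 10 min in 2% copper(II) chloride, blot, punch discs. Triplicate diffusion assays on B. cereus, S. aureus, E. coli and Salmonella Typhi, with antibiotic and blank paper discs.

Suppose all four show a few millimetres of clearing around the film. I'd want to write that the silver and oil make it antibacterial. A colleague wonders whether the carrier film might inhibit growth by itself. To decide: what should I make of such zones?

The crosslinker is copper(II) chloride. Alginate, glycerol and the usual calcium crosslinker would be essentially inactive, but copper is antibacterial, and a 2% bath is roughly 0.1–0.15 M. Blotting leaves both bound and free copper in the film, and low millimolar levels can inhibit growth. Leaching could therefore give a few millimetres of clearing with all four species, which blank paper discs would not reveal.

The zones would show that the whole film is antibacterial, but could not be credited to silver and oil. Run identically copper-treated films with neither additive, each alone and both, and claim only the increase over the carrier. Alternatively, crosslink with calcium and retest alongside plain film.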